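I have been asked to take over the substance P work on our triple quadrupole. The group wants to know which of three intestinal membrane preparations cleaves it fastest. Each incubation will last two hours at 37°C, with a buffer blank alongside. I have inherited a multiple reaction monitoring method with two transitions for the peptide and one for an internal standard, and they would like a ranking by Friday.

Ordinarily I would run those transitions and subtract the loss in the blank. But substance P contains methionine, and the first quadrupole will reject any molecule that has gained oxygen. I would score it as cut although it is still full length. Susceptible peptides can become nearly half oxidized in two hours, enough to scramble my ranking. The blank cannot fix that if the preparations promote different amounts of oxidation. How often that happens is unclear, so I will measure it in every aliquot.

First, I will put the internal standard in each reaction, take time zero before adding membranes, and run a known substrate in parallel. An equal volume of 0.5 M EDTA quenches metalloproteases, but these mixtures need a quench that stops their other enzymes too.

Next, I need full scans of the earliest and latest samples from each preparation, to find fragments and oxidized peptide. The precursors lie at m/z = (M + 15.999n + 1.007z)/z, for peptide mass M, n added oxygens and charge z. I will check n = 0, 1 and 2, going higher if warranted.

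Each form gets its own transitions, at matching charge states. Product ions shift only if they retain the added oxygen. I must also widen the acquisition window, since the sulfoxide will probably elute early.

Then comes the step that matters most. I will integrate each form and calculate R = (unmodified + all oxidized areas)/internal standard area, giving percent uncleaved as 100 × R(t)/R(0). Because the forms may fragment differently, I will calibrate with deliberately oxidized peptide and divide each area by its relative response before adding.

I will fit and rank only totals that fall as cleavage products grow. Loss without products means checking for adsorption or other modifications. Oxidized fractions get their own column, since uncleaved does not necessarily mean active.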